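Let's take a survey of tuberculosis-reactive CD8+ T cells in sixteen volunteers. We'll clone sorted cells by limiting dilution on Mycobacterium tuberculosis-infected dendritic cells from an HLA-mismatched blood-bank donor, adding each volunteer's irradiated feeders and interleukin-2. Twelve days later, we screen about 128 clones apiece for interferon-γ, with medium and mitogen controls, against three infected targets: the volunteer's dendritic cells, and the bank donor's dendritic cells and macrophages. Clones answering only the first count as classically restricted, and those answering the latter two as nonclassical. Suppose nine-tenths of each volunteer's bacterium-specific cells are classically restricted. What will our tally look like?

Limiting dilution gives us only the cells that are stimulated to divide. Classically restricted cells need antigen on their own HLA molecules, which the bank donor's dendritic cells lack, whereas nonclassical cells use molecules such as MR1, CD1 and HLA-E that everyone shares. We therefore lose most of the classical nine-tenths before screening, though antigen picked up by the feeders may rescue a few. Our tally will be mostly nonclassical, the reverse of the truth.

Might we also be counting clones that simply recognize foreign HLA? Roughly a few percent of T cells respond to a mismatched donor, enough to rival or outnumber the bacterium-specific cells, and we have spent twelve days expanding them. They would answer both bank targets and swell the nonclassical column further, undetected by medium or mitogen controls. A true nonclassical clone should also answer the volunteer's infected cells and ignore uninfected bank cells.

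To estimate the real proportions, we should clone on each volunteer's own infected dendritic cells, then screen every target both infected and uninfected.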